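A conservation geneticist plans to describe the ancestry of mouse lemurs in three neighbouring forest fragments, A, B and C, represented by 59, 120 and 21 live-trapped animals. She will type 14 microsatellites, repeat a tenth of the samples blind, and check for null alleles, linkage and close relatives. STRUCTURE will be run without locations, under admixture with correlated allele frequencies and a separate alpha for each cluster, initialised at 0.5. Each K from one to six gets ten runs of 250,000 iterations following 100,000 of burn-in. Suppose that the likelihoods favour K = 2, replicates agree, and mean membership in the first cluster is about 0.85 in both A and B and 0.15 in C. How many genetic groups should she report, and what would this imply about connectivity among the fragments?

STRUCTURE assigns ancestry by finding clusters that are each close to Hardy-Weinberg and linkage equilibrium. Large samples weigh more in that fit, so having 120 animals from B and only 21 from C deserves a thought. When imbalance misleads, it typically splits a large sample or absorbs a small one into its neighbour. Here the smallest sample stands apart while the two largest stay together, and the separate alphas already allow the clusters to contribute unequally. Uneven sampling is therefore an unlikely explanation for this result.

She should report two genetic groups, one comprising A and B and the other C. The shared ancestry of A and B is consistent with ongoing or recent gene flow between them, whereas C appears less well connected to either. The roughly 15% minority membership on each side is compatible with some exchange or retained common ancestry, although it is not a migration rate. The main break in connectivity lies between C and the other two fragments.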